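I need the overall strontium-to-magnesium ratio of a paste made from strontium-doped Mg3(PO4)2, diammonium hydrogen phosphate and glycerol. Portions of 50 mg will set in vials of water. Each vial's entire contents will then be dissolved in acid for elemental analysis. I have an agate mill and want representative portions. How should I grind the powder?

Uniform sampling argues for hard grinding, but heavy processing can change which product forms by favouring a rival reaction. In glycerol pastes, fine Mg3(PO4)2 gives dittmarite at the expense of the more hydrated struvite, probably by limiting water entry. Anyone seeking struvite should therefore keep most of the powder coarse.

Your portions may well undergo that shift. To bias your answer, though, it would have to keep strontium or magnesium out of the digest. You dissolve the solid together with its bath, so both elements are counted wherever they end up.

Grind finely, as usual for elemental analysis. A few micrometres will do. Mix the paste thoroughly, take your portions and digest them completely.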